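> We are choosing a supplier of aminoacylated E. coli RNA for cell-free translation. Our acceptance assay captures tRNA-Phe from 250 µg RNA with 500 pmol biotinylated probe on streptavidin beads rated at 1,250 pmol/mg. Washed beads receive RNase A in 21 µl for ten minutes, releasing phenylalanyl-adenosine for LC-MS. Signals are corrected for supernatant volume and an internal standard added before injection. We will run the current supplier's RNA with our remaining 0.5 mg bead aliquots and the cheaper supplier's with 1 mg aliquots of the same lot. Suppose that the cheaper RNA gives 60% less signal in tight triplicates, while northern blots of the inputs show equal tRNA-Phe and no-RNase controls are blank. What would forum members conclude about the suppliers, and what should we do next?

Most forum members would probably say that the cheaper RNA is poorly charged, since it contains equal tRNA-Phe but yields only 40% as much phenylalanyl-adenosine. That is plausible, because the aminoacyl ester hydrolyses easily during handling. However, supplier and bead mass changed together, and tight triplicates cannot separate them.

Could capture capacity explain it? The smaller aliquot is rated for 625 pmol and the larger for 1,250 pmol, both above the 500 pmol of probe. If the rating is optimistic, extra beads should favour the cheaper RNA, so that goes the wrong way. Liquid retained in the pellet should be handled by the volume correction, and ion suppression largely by the internal standard. The blank controls show that the signal needs RNase, but say nothing about recovery.

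That leaves me assuming that the beads are inert once capture is over. A milligram in 21 µl is nearly 50 mg/ml, which is a lot of surface. Phenylalanyl-adenosine has two aromatic groups and a partly protonated amine, so it could stick to the matrix or perhaps to vacant biotin pockets. With the probe fixed, nominal vacant capacity rises from 125 to 750 pmol, which is sixfold, or from about 6 to 36 µM in the digest.

Would weak binding be enough? With an illustrative dissociation constant of 15 µM and sites in excess, the free fraction would fall from about 70% to 30%. That is close to the entire reported loss. I do not know that affinity, but it is hardly an extravagant requirement, and a standard added after bead removal would miss the loss completely. Adsorption of RNase could push the same way.

I lean towards a bead artefact, without being sure of its mechanism, and I am certain that this comparison cannot rank the suppliers. The next step is to split the 1 mg aliquots and rerun both RNAs side by side on 0.5 mg each. I would reject the cheaper supplier only if its deficit survives that comparison.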